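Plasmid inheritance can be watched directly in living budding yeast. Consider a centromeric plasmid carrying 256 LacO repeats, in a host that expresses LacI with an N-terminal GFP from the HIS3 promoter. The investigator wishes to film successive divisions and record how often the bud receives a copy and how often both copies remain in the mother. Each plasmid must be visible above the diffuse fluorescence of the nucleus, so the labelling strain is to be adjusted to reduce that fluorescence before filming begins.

Replace the HIS3 promoter with the weak REV1 promoter, and leave the GFP-LacI protein stable. This lowers the nuclear background while preserving bright spots.

The tempting alternative is to add the CLN2 PEST degron. Background then falls about tenfold, but the spots become barely visible, with around one-fifteenth of the brightness that weakly expressed stable protein gives at much the same background. In an inheritance assay the loss is serious, because a bud with an undetected plasmid is scored as a bud with none. A labelling strain should therefore be judged by its spots as well as by the darkness of its nuclei.

Where the degron is needed for another reason, move GFP to the C-terminus of LacI. At low expression this brightens the degron fusion's spots roughly fivefold and cuts background by more than half, although it has not been shown to equal stable protein.

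Counting plasmids in mothers and buds requires no rapid turnover of the label. The strain to build is therefore the one with degron-free GFP-LacI under REV1.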